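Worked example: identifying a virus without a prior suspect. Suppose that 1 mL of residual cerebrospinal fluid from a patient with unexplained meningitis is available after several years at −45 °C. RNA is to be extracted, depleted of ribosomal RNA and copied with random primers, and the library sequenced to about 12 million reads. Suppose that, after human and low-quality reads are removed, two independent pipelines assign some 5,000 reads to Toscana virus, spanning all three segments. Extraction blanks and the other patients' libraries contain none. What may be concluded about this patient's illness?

The first consideration is whether the reads could have come from somewhere other than the patient. Reagent contamination or index misassignment can produce convincing viral matches, but here either would have to deliver about 5,000 reads, roughly 0.04% of the library, to one sample while leaving every blank and neighbouring library empty. Toscana virus is not a recognised reagent contaminant, and a stray diagnostic amplicon would cover one short region, not three segments. Agreement between two pipelines across those segments also makes a chance database match very unlikely.

Storage is the next consideration. Several years at −45 °C may fragment RNA and reduce its yield, but random priming tolerates fragmentation, and degradation cannot create a viral genome. It would weaken a negative result or an estimate of viral load, while leaving this positive identification intact.

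The remaining question is whether the virus was a bystander. That is a real difficulty with agents that persist or integrate, such as some herpesviruses. Toscana virus, however, causes an acute, sandfly-borne infection and is an established cause of aseptic meningitis. Incidental carriage in cerebrospinal fluid is not expected, and RNA introduced by a bloody tap would itself indicate current infection. Finding it in this compartment during a compatible illness is therefore strong evidence of causation.

The patient very probably had Toscana virus meningitis. Targeted RT-PCR on remaining material, or serology if suitable serum survives, would provide independent confirmation, and residence or travel in the Mediterranean region during the sandfly season would add support. The reads do not establish that infectious virus remains in the specimen or exclude every coinfection, but neither point is needed for the diagnosis.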